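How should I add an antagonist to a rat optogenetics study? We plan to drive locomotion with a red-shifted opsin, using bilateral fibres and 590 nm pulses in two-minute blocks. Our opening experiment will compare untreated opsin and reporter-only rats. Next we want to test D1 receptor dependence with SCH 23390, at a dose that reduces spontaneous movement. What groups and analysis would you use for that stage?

Best answer: Your second stage changes the background against which the light was validated. Factors that look irrelevant in an undisturbed system can matter once it's pushed. Electrophysiologists meet this with a peptide that untethers sodium channels: resting sensory neurons show no effect, whereas sensitized ones lose conductance.

For you, the seemingly irrelevant factor is visible light, and the push is the antagonist. Under the D2 blocker raclopride, opsin-free mice can increase their movement during illumination enough to resemble opsin mice. Arousal is one untested explanation. This comes from a single setup, so treat it as something to check with your drug and species. If it occurs, you could wrongly announce that the behaviour bypasses D1 receptors.

Keep the reporter-only rats in. Give every animal drug and vehicle in counterbalanced order, with a washout and identical off, on, off blocks. Take light-on minus baseline distance per minute, then estimate the opsin-minus-control difference for each treatment, with confidence intervals. Attenuation means that this difference shrinks under the drug, so size your groups for that interaction. Survival means that it stays reliably above zero when both groups are drugged.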